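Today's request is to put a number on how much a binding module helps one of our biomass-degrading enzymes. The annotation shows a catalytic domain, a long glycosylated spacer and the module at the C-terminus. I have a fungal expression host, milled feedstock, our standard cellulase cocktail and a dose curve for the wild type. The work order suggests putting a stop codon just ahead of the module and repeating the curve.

What would that stop codon actually give me? The protein would trail a sugar-coated spacer with nothing on its end. It might do worse on feedstock than the catalytic domain by itself, making the module look several times more useful than it is. Normal stability and model-substrate activity would not reveal this.

So I am ordering two truncations for the same host. One keeps the spacer. The other stops before it, leaving a few residues after the last catalytic helix to protect the fold. I'll melt all three proteins, extend the shortest if it is fragile, and incubate comfortably below the lowest transition.

Each gets a molar dilution series covering at least two logs in unchanged cocktail, at our intended solids. I'll interpolate doses for equal glucose at equal time, at several yields and with error bars.

My answer will be the domain-only dose over the wild-type dose, labelled as the benefit of module plus spacer. Beside it goes the spacer-retaining dose over the domain-only dose. The literature is divided on whether spacers hurt, and that ratio is how I'll learn whether ours does.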